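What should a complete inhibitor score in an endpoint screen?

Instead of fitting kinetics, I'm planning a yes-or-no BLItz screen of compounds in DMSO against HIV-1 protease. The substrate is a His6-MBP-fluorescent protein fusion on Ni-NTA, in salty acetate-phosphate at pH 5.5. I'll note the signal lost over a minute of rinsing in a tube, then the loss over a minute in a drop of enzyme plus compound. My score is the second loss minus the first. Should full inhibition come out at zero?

Expect it to come out below zero. These sensors lose signal moderately in the first tube wash, but stop losing it in a following drop wash. Your score subtracts more background than the reaction contains, so a partial inhibitor could land on zero and look complete. Using endpoints doesn't help, because each loss is just the slope accumulated over that minute.

It isn't settled whether the drop itself or the time already spent washing causes the flattening, so adopt the entire routine. After loading 14 µM substrate for 60 seconds in 4 µL, wash for 60 seconds in a 250 µL tube and 30 seconds in a 4 µL drop of reaction buffer. Add one more wash with matching DMSO. Then take both endpoint readings within the 4 µL reaction drop, after the transfer jump.

Put a buffer blank, fully inhibited enzyme and uninhibited enzyme through the same routine. The first two should barely move, and the third should fall clearly. Leave the rinse out of your score, and call hits by how closely they approach the fully inhibited control.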